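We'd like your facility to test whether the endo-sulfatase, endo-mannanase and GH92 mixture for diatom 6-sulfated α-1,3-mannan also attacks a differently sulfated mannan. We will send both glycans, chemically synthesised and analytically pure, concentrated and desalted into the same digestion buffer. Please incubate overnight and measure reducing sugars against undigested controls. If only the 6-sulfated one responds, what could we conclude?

A negative from a concentrated, desalted sample can be misleading when inhibitors have been retained with the target. Diatom exudate prepared that way can block these enzymes completely, possibly through its other sulfated glycans, and a negative is inconclusive until the mannan has been enriched by anion exchange. That requires something else to have come along, though. Your pure synthetic glycans contain no exudate, and they share one buffer.

You could conclude that the mixture doesn't detectably cleave the second glycan under these conditions. We'll digest both as supplied, at equal concentrations, and subtract their controls. We'll keep your reducing-sugar readout, since the usual product is mostly mannose-6-sulfate, which a free-mannose assay would miss without an additional exo-acting sulfatase.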